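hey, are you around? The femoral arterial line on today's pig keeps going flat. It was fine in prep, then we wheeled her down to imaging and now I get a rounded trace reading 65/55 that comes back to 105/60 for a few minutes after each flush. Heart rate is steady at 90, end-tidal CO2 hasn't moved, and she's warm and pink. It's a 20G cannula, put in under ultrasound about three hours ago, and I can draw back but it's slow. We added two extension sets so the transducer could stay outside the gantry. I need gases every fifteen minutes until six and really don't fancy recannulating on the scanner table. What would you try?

It sounds like a small clot at the tip or a kinked cannula, and you can probably save it. Recovery after flushing and slow aspiration point to partial obstruction, and her steady signs are reassuring. Check the pressure bag first, as they often get clamped off or deflate during a move.

I'd work through these in order:

- Get the bag to 300 mmHg, with fluid in it and the clamp open, so it delivers about 3 mL/h. Use heparinised saline at 1 to 2 units/mL if your protocol allows.
- Aspirate gently at the nearest port with a 2 mL syringe, discard 2 to 3 mL, then flush with 5 mL. Don't force it against resistance.
- Extend the hind leg as it was in prep and check under the dressing for a kink or partial withdrawal. If the trace changes with leg position or gentle traction, secure it where it works.
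- Clear bubbles, tighten connections and replace the extensions with one length of stiff pressure tubing. They can add damping, but wouldn't alone explain the fading. Re-zero at heart level.

Drawing directly at the hub is the quickest test: if it's still slow, the problem is the cannula, and if it's free, it's the tubing. Afterwards, a fast flush should give a square wave with one or two oscillations.

If it keeps failing, exchange it aseptically over a wire for a longer 3 or 4 Fr catheter, which avoids a new puncture. A 0.018 inch wire usually fits a 20G, but it must pass freely. Failing that, the medial saphenous artery is accessible on the table.

For gases, put a tap near the cannula, discard three times the dead space and flush after every sample. Meanwhile, use a cuff and check that foot's perfusion. If the cuff also reads low or end-tidal CO2 falls, treat it as real hypotension and check the groin for bleeding.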